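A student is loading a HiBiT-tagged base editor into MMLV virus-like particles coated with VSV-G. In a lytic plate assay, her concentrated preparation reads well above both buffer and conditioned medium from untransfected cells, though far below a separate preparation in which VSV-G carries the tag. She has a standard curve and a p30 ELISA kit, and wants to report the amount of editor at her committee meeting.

MMLV/VSV-G particles can produce lytic assay signal even when nothing in them is tagged.

Question 1: What do her two blanks leave unanswered?

They contain no such particles, so they cannot show how much light the particles contribute. She needs about three independent preparations carrying untagged editor, made and concentrated alongside tagged ones. She should measure p30 in each, then read all of them undiluted, tenfold diluted and hundredfold diluted on one plate with buffer and standards.

Question 2: When may she report an amount?

Using buffer-subtracted readings in the linear range, she multiplies each control reading by the ratio of tagged to control p30 input. She subtracts the mean of these values from her tagged reading. If the difference exceeds three standard deviations of the scaled controls, she converts it, confirming a weak result by immunoblot. If not, the editor is undetected above particle background.

Question 3: Why is the tagged VSV-G measurement less vulnerable?

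An abundant protein reading a hundredfold above untagged particles is overestimated by only about 1%. The same background could account for everything she attributes to a poorly loaded editor.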